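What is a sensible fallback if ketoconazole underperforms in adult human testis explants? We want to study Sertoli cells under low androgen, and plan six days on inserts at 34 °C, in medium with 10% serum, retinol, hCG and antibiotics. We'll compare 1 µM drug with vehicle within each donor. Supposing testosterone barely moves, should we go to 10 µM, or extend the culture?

Both options assume that the drug would be too weak, but your recipe also tells the tissue to make more of what the drug should reduce. Under that kind of pressure, a partly blocked pathway may keep up its output even though the inhibitor is working.

In your case the pressure comes from hCG acting on Leydig cells. In fetal human explants it can mask ketoconazole's effect, probably by offsetting the partial block. The evidence is slim, laboratories don't all agree, and adult tissue may behave differently. Still, if it applies, extra days may achieve nothing, and 10 µM can disrupt cords in fetal tissue. You could mistake injury to Sertoli cells for a response to low androgen.

I would change the medium first. For the fetal model, hCG is best left out of the base and given at 1 IU/mL to a separate stimulation arm. Even second-trimester tissue then makes enough testosterone to reveal inhibition in 14-day pools.

To see whether that transfers, split each donor's tissue four ways: vehicle and 1 µM ketoconazole, each with and without hCG. Match the DMSO, pool each fragment's medium, and make sure that unstimulated testosterone is well above the assay's limit. If suppression emerges only without hCG, drop it from your base medium. If suppression stays weak, pilot a dose series without hCG, checking tubule structure and cleaved PARP.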